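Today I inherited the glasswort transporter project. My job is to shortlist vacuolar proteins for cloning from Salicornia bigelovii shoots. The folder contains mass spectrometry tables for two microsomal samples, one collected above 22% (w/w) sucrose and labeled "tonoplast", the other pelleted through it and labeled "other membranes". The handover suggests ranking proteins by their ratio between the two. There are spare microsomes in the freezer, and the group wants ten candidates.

That ratio only helps me if tonoplast stayed on top. In this species it is thought to band around 26–31% sucrose (1.11–1.13 g/mL), which would put most of it in "other membranes". I could end up rejecting the very transporters we want. I will look for V-ATPase subunits in the pellet table first.

Two samples cannot resolve the compartments, so I need full profiles. I will spin the spare microsomes on a linear 20–45% sucrose gradient at 100,000 × g for roughly 14 hours at 4°C and take twelve fractions. Each needs a refractometer reading, since the density I am expecting was only inferred from fraction positions. I will blot for V-ATPase, P-type H⁺-ATPase and PsbA, add endoplasmic reticulum and mitochondrial markers, and submit the series for proteomics.

My shortlist will favor proteins that track V-ATPase, with assignments left provisional wherever markers overlap. For future batches, I will collect between steps placed just above and below that peak.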